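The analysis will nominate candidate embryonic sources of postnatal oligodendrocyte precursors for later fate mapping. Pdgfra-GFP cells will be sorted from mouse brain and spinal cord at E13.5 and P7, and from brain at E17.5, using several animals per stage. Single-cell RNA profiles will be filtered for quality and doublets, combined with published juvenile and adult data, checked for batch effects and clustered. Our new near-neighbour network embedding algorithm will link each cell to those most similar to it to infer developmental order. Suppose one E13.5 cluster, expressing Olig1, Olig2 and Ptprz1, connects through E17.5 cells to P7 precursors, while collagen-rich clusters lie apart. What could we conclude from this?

A link in this network records similarity between RNA profiles, so the first consideration is what else could make these cells look alike. Shared proliferation, sequencing depth or batch could create links, but they would have to outweigh cell identity. That is unlikely here. Olig1, Olig2 and Ptprz1 together form a coherent neural and oligodendroglial signature, and the collagen-rich cells remain separate despite passing through the same sort. Those are probably meningeal or perivascular fibroblast-like cells, which also express Pdgfra.

The more serious question is what would appear if the E13.5 cluster left no descendants at P7. Forebrain precursors arise in successive waves, and later sources may still be Pdgfra-negative at E13.5 and so escape the sort. If later cells passed through the same expression states, much the same chain would appear. This is quite plausible and would defeat a claim of proven or exclusive ancestry. It does not defeat a nomination, because distinguishing descent from resemblance is the purpose of the planned fate mapping.

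The intermediate sample also comes only from brain. Any path from embryonic to postnatal spinal cord through E17.5 therefore borrows brain cells, which cannot be literal intermediates. This weakens the evidence for the spinal trajectory, although spinal cells within the E13.5 cluster remain sensible candidates on their markers and resemblance to P7 precursors.

The Olig1, Olig2 and Ptprz1 cluster can reasonably be nominated as the leading candidate source among the sampled Pdgfra-GFP populations, with better support for continuity in brain. The collagen-rich clusters are lower priorities and probably a separate lineage. Inducible labelling around E13.5, ideally requiring both Pdgfra and an Olig gene to exclude the fibroblast-like cells, would then establish what fraction of P7 precursors the candidate supplies in each region.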